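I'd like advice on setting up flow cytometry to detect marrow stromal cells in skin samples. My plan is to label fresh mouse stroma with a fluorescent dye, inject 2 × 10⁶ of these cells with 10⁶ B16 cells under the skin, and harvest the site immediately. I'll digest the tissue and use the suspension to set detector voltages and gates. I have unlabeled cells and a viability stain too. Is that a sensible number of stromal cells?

Yes, that number suits the job. A large stromal dose is a concern when the readout is tumor growth. Fresh stroma holds back subcutaneous B16 at one cell per ten tumor cells, but the benefit is mostly gone at parity, and at your ratio growth is similar to that of controls. Reports from different labs are mixed, so a growth study should check ratios of 0.1 and 2 against tumor alone.

You are harvesting immediately, so no tumor will grow and there is no suppression to hide. Plenty of labeled cells simply gives you a clear population to gate on.

Prepare unstained and single-stain controls, and save some labeled stroma from before injection as a positive reference. Digest a site injected with B16 and unlabeled stroma in parallel to show the background fluorescence. Set voltages so that the labeled cells stay on scale, exclude debris, doublets and dead cells, and place the dye gate using that unlabeled sample. Go ahead with the full two million stromal cells.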